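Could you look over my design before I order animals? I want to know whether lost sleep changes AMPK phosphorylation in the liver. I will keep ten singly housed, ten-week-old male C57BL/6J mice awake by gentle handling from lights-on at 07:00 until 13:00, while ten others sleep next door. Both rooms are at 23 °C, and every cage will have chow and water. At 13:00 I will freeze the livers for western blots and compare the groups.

Your readout responds to energy supply, and a full hopper doesn't guarantee that the groups are equally nourished. Mice like yours can finish this protocol about 5% below their usual 13:00 weight, having eaten little extra. That finding rests on one lab, and results vary elsewhere, with intake sometimes more than doubling. Find out what yours do first.

1. Run a pilot with handled and undisturbed mice. Four days before, one day before and on the handling day, measure chow eaten from 07:00 to 13:00, subtracting spillage, and then weigh each animal. Compare both measures with its baseline average and with the controls. If neither shifts, keep your design.

2. If handled mice eat more, ration them to the controls' intake, or remove both groups' food for all six hours. Leave the water. Compare weights again, since equal meals can still leave an energy deficit.

3. If they get lighter, matching food is insufficient. Keep the fed sleepers and add undisturbed mice fasted over the same six hours, shifting the start of the fast until the weight losses match. Record their sleep, as hunger may keep them up. Alternatively, offer an extra handled group palatable food, give its sleeping controls the same diet, and see whether weight holds.

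4. Freeze every liver at 13:00, before any catch-up eating. An AMPK change that fasting reproduces may be metabolic. One that fasting fails to reproduce, or that survives when weight holds, is a better candidate for an effect of lost sleep.

Is this sure to work? No. Neither option in step 3 has been shown to separate sleep loss from energy balance. Much of the missing weight could be water and gut contents, so equal losses needn't mean equal deficits, and handling stress remains a possible cause. Still, the fasted group is the first thing to try, so order enough mice for it and for the pilot.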